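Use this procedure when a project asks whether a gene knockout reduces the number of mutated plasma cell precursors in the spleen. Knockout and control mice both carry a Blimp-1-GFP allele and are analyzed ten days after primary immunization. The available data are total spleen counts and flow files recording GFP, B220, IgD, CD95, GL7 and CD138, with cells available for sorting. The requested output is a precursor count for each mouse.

The usual count takes GFP-positive events inside a GL7-positive germinal center gate. Because GL7 appears to decline as Blimp-1 rises, this omits mutated cells, and a shift toward later stages could be mistaken for reduced production.

1. Select B220-positive, IgD-low, CD95-positive events at every GL7 level, so later stages remain visible.
2. Plot GL7 against GFP. Set positivity with germinal center cells lacking the reporter, then separate dim from bright, using CD138 as a guide to bright cells.
3. Count GL7-positive dim, GL7-positive bright, and GL7-low or negative bright events separately, because all three represent mutated populations.
4. Omit GL7-negative dim events and conventional B220-intermediate, CD138-positive plasma cells. Both are mostly germline at this time and would inflate the count.
5. Sequence a few cells from included and omitted fractions in each genotype, keeping fractions where most exceed the follicular B cell background. The supporting evidence is slim, and a knockout could alter the pattern.
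6. Multiply each accepted fraction's share of live cells by the live spleen count. Report the separate counts and their sum, so stage shifts are apparent.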